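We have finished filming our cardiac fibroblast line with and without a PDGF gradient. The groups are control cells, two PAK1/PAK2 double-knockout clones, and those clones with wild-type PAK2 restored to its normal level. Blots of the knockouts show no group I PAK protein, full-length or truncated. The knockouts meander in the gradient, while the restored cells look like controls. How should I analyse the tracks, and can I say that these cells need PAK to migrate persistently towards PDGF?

Yes, provided the standard analysis bears out what you see. The interpretation gets harder with kinase inhibitors or kinase-dead mutants, because inactive PAK may linger as a scaffold and drive surplus PI3K signalling. Your knockouts have no PAK protein to do that, so this claim needs no PI3K co-inhibition.

Trim the tracks to a common duration and divide each cell's start-to-end distance by the distance it travelled. Average within each independent experiment, then subtract the value without PDGF gradient from the value with it. Compare that difference across controls, both clones and the restored lines, treating experiments as your replicates. Report speed and orientation towards the source as separate measures.

A reduced response in both clones, corrected by PAK2, supports saying that these cells need PAK protein. Keep that wording, since a knockout removes binding and catalytic functions together.

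Should you later use inhibitors to ask about catalysis, check phospho-AKT, cortactin rings and rescue by PI3K inhibition then, as the scaffold effect has mixed support and may not apply to your line.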